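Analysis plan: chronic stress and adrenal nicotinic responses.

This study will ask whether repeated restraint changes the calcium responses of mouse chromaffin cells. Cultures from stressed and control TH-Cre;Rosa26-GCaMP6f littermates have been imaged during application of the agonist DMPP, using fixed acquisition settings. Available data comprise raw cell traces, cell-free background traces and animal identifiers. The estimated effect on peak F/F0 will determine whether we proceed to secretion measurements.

Conventionally, all cells' ratios are averaged within each animal, but this assumes that normalization removes expression. TH-Cre can label unevenly even with a Rosa26 reporter, and the faintest cells may read around sevenfold lower, possibly because autofluorescence dominates their baselines. Unequal shares of such cells could create or conceal a stress effect.

Blind to treatment, we will therefore plot peak ratio against background-subtracted baseline and set one brightness boundary for both arms. Response size will not determine membership. We will tabulate counts, amplitude, time to peak, half-width, noise and bleaching by animal and brightness class.

The primary comparison will use bright cells, with the mouse as the experimental unit. Dim cells will be presented separately. Small ratios with low baselines and preserved kinetics will be provisionally attributed to weak expression. Small ratios in bright cells, or changed kinetics, will prompt physiological follow-up.

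Because brightness is only a proxy and supporting evidence is sparse, both arms will undergo GFP and tyrosine hydroxylase staining. Sox10-Cre will be evaluated across several mice for more uniform labeling in later cohorts.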